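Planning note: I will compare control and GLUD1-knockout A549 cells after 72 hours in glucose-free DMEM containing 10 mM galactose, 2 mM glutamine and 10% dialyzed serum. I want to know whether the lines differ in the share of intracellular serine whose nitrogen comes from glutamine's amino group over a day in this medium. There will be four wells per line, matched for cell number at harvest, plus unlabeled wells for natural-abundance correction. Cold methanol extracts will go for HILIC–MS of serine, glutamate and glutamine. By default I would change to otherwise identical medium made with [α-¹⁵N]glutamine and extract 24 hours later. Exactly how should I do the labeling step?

The medium change does more than deliver tracer. It also restores glutamine, removes secreted ammonia and glutamate, and supplies fresh unlabeled serine and glycine, each at 0.4 mM in standard DMEM. Dialyzing the serum does not remove that source. Because serine exchanges readily across the membrane, it will dilute the newly made serine, and synthesis may already be slow on galactose. Enrichment could therefore be low. However, you are asking for the share of serine labeled in this medium, so dilution by imported serine is part of the answer. Omitting serine would give you a different experiment.

Spiking tracer into the spent medium would avoid refeeding, but after 72 hours the lines may have left different amounts of glutamine and serine behind. They would then start with different tracer enrichments and nutrient supplies, and the spike would itself raise glutamine. A complete change gives both the same defined starting point, and a full day should keep the brief disturbance of handling from dominating. Matching cell numbers also limits differences in depletion caused simply by density.

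The label itself should not appreciably alter metabolism. Glutaminase leaves the α-nitrogen on glutamate, from which PSAT1 transfers it into the serine pathway. GLUD1 can release it as ammonia, but any that is reassimilated still originated in the amino group. Your glutamine and glutamate measurements will help show whether a serine difference arises upstream, and the unlabeled wells account for serine's natural M+1 signal of roughly 4%.

Go ahead with your default. At 72 hours, aspirate thoroughly and add equal volumes of warm, equilibrated medium containing 2 mM [α-¹⁵N]glutamine in place of the unlabeled form, giving the correction wells the same change without tracer. Extract 24 hours later, after a quick cold saline rinse so that medium serine does not contaminate the extract. I see little risk that this labeling step will distort the comparison of corrected serine M+1 fractions.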